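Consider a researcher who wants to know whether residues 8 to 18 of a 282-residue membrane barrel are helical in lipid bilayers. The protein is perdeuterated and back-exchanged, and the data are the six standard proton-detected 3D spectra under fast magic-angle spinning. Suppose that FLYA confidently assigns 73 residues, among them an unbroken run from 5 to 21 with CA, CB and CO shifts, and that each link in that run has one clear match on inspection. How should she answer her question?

She should calculate secondary chemical shifts from the assignments in hand. In a barrel of this size, the six standard spectra can leave about three quarters of the sequence without confident automated assignments. When a question reaches into those gaps, it is sensible to plan for a 4D CO/CA pair or a 3D nitrogen-linking pair, which can roughly double coverage. Her segment, however, lies wholly inside a run whose links are unambiguous in the spectra. Coverage elsewhere has no bearing on the analysis, which proceeds in the ordinary way.

First, she tabulates the CA, CB and CO shifts for residues 5 to 21 on the DSS scale. She applies the usual deuterium isotope corrections, since random-coil tables generally describe protonated molecules.

Second, she subtracts the random-coil value for each atom and residue type, so that Δδ = δ(corrected) − δ(random coil).

Third, she calculates D = Δδ(CA) − Δδ(CB) for each residue. Taking this difference cancels any referencing offset common to the two carbons. For glycine, which has no CB, Δδ(CA) is used alone.

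Fourth, she plots D against residue number. Four or more consecutive positive values of a few ppm indicate a helix, and positive CO secondary shifts support that reading. A run of negative values indicates an extended conformation, while small or irregular values suggest a turn or coil. The three assigned residues on either side help to show whether the pattern continues beyond the segment.

Finally, if she wants backbone torsion angles as well, she submits the shifts to a program such as TALOS-N, applying the isotope correction only once.

The existing spectra supply everything these steps require. If D stays clearly positive from residue 8 to residue 18, she should report the segment as helical.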